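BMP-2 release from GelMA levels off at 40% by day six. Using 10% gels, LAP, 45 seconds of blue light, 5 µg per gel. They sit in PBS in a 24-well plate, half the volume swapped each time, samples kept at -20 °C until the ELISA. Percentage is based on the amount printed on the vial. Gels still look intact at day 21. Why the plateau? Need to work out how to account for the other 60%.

My best bet is that much of the missing BMP-2 is still in the gel. It binds gelatin, and 10% GelMA barely degrades in PBS, so a plateau is normal. BMP-2 also sticks to plastic and aggregates in plain PBS, and curing radicals may damage or tether some, which matters more with only micrograms loaded.

First check that your cumulative total includes everything removed in earlier half-volume swaps. Then work through these:

1. Assay your stock and use that as 100%, since the label and ELISA can disagree considerably, especially with E. coli-derived BMP-2.
2. Digest day 21 gels in collagenase, about 1 mg/mL with calcium at 37 °C, until dissolved. Run a blank gel spiked with BMP-2 alongside to correct for digestion losses. Recovering about 3 µg closes your balance.
3. Digest freshly cured gels and uncured precursor too. Your short cure may be harmless, but lower recovery after curing suggests radical damage or covalent attachment. If so, reduce the LAP or exposure, or cure and wash blank gels and then soak the BMP-2 in, measuring uptake from what remains in the soak.
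4. Take a known BMP-2 solution through the same plate incubation and freezing. If it drops, add 0.1 to 1% BSA, use low-binding plastics and store single-use aliquots at -80 °C.

If the digests won't assay cleanly, track fluorescently labelled BMP-2 instead. If it is simply retained, that may suit you, since cells will free it as they degrade the gel. For more release in buffer, try 5 to 7.5% GelMA.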